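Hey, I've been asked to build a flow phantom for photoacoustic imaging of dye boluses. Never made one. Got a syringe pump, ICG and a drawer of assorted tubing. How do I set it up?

Run one straight tube through a water bath, with an injection port just upstream.

1. Choose clear, thin-walled tubing of about 1 mm bore. Image candidates filled with water and keep the quietest. Try materials other than PTFE first, since aqueous ICG sticks to it, which can redshift the peak.
2. Fix it at the probe's focus in degassed water, draining to waste.
3. Pump at 0.5 mL/min, about 1 cm/s, and purge all bubbles.
4. Inject 50 µL of fresh 25 µM ICG through a T junction within 10 cm of the probe, since long runs smear the bolus.
5. Record at 780 nm, starting before injection, and flush to baseline between runs.

First fill the tube with dye to align and set gain, then flush and rescan. A lingering ring above baseline suggests stuck dye. If ICG sticks, change tubing or add 1% albumin and image near 800 nm, then recheck. For tissue-like scattering, embed the tube in agar with Intralipid.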